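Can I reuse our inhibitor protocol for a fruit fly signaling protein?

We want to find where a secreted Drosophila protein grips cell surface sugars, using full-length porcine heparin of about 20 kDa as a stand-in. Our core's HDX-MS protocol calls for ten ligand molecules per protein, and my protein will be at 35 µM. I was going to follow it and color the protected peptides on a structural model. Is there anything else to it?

Your figure could end up marking most of the protein as a binding site, with gaps where the real contacts lie. Full-length heparin binds many copies at once and may clump them, so widespread protection and lost peptides are possible even at 1:1.

Reverse the excess and try five proteins to each chain. The dose in mg/mL is µM protein × kDa heparin / (1000 × ratio), giving you 0.14. Set up 2:1 (0.35 mg/mL) and no-heparin tubes too, and make sure the complex forms at your buffer's salt concentration.

Put all three through actual labeling, including a pulse of half a minute or less, when a local difference is likeliest to show. Look at coverage and raw envelopes as well as uptake. Settle on the least heparin that repeatedly gives a confined footprint. Cut back if everything changes, and creep up if nothing does.

Not every lab sees this behavior, so check it in that pilot. Protected basic patches are your best candidates for mutagenesis, while regions appearing only at higher doses may be indirect.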